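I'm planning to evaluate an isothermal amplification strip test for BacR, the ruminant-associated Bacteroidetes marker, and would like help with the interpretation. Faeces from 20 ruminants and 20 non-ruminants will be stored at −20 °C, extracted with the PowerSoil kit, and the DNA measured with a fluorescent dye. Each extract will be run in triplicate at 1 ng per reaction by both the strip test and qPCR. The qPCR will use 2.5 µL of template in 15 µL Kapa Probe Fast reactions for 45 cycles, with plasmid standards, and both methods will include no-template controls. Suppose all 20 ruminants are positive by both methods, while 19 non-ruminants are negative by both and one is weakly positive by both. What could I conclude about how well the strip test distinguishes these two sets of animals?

The first consideration is how much target each reaction receives. One nanogram of DNA corresponds to roughly 200,000 bacterial genomes. Even if only 0.1 to 1% carried BacR, a ruminant sample would supply hundreds to thousands of copies, well above the few that qPCR needs.

Faecal inhibitors could, in principle, make marker-bearing non-ruminant samples look negative and so inflate specificity, and no-template controls would not reveal this. However, PowerSoil includes inhibitor removal, and reaching 0.4 ng/µL from typical extracts of roughly 10 to 100 ng/µL adds a 25- to 250-fold dilution. Inhibition would then have to silence two different amplification chemistries, including a 45-cycle qPCR, in non-ruminant extracts while sparing all 20 ruminants. That is unlikely, and a modest delay would alter copy estimates without changing the calls.

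The weak positive appears in both methods, which points to a little marker or a closely related sequence in that extract. It could reflect carriage or contamination of the sample, but it does not suggest a fault peculiar to the strip. It still counts as a false positive for host identity.

The strip test therefore distinguishes these two sets well at 1 ng per reaction, with 100% sensitivity (20/20), 95% specificity (19/20) and agreement with qPCR for all 40 animals. The exact 95% confidence intervals are about 83 to 100% for sensitivity and 75 to 99.9% for specificity. These figures describe faecal extracts, so performance in dilute environmental water would be a separate question.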